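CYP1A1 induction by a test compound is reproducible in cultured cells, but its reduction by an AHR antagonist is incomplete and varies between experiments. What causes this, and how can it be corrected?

The likeliest cause is that the test compound is outcompeting the antagonist. Near the top of the induction curve, a competitive antagonist has little effect, and small differences in dosing or cell density change how much inhibition you see. Use the compound at its EC50 to EC80, add the antagonist an hour beforehand and keep it present throughout. Typical concentrations are 10 µM for CH223191 and 1 µM for GNF351.

Next comes inconsistent antagonist exposure. These compounds can precipitate, bind serum proteins or be metabolised during long incubations. Dilute single-use DMSO aliquots into warm medium just before dosing, and measure mRNA at four to six hours. Keep the serum lot, confluence and DMSO concentration constant.

The antagonist may also be a poor match, which would explain incomplete inhibition better than variability. CH223191 blocks TCDD better than it blocks some other ligands. The AHR agonist SU5416, for example, can largely escape it in short hepatoma reporter assays, though this varies between labs, so check each pairing in your own cells. Another antagonist, α-naphthoflavone, is itself a partial agonist. GNF351 is a good alternative to either.

To separate these, run a full dose curve of the compound with vehicle and with each of two antagonists, including antagonist-only wells and a submaximal reference agonist such as TCDD. Inhibition only at low compound doses points to competition. Poor inhibition of the reference points to antagonist preparation or exposure, and inhibition by just one antagonist suggests ligand selectivity.

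Check the calculation too. Basal CYP1A1 is often very low and falls further with antagonist, so fold changes over antagonist alone can be erratic and hide real inhibition. Put all samples on the same linear scale, subtract each matching baseline and express what remains as a percentage of the uninhibited response. Prefer mRNA to EROD activity, since many AHR ligands also inhibit the enzyme.

If induction persists, use AHR knockout or a verified knockdown. Only a response that survives complete AHR loss is good evidence of another pathway.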